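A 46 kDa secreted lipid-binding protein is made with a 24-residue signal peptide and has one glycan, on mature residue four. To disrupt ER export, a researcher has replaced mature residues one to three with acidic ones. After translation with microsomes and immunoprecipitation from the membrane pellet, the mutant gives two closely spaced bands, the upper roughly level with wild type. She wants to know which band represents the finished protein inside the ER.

A retained signal peptide and a glycan can slow a protein almost equally. Write apparent mass as

M = P + S + G + C,

where P is the mature polypeptide, S is any retained signal (24 × 0.11 ≈ 2.6 kDa), G is any glycan (2–3 kDa), and C is the mutation's charge effect.

Wild type includes G even though its receptor can bind alongside during translation. Acidic residues can eliminate G while sparing cleavage and the sequon. Her upper band could therefore be precursor, and each term needs isolating.

Proteinase K removes untranslocated precursor, so she should compare treated and untreated samples on a long gel and use the protected bands.

Replacing the acceptor asparagine with glutamine sets G to zero. In wild type this gives P, and with cleavage blocked it gives P + S. Mutant minus its own glutamine version gives G. Any gap between that version and P reflects S or C, judged against the uncleaved standard.

Thus, if mutant and double mutant both run at P, the mutant is cleaved but unglycosylated. Acidic mutants differ and labs disagree, so she should check whether Endo H lowers wild type while leaving her mutant unmoved.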